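Pale halos surround Arabidopsis veins that make an RNA silencing a chlorophyll gene. They are used to report cell-to-cell movement, yet mutants with impaired movement can retain them, probably because the RNA also rides the sap. A signal that can arrive by a detour says little about the direct path.

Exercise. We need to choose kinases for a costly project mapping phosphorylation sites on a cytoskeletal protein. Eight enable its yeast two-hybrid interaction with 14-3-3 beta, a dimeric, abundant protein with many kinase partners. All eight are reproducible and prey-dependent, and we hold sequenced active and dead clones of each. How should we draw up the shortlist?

Solution. The tempting filter is to remove catalysis and see whether growth ends, but any detour to growth would make catalysis seem irrelevant. Colonies are our halos, and the likely detour is a kinase physically joining bait to prey. The filter could therefore exclude kinases with sites worth mapping.

Use yeast only for ranking, and treat dead-mutant growth as leaving phosphorylation undetermined. Test all eight in mammalian cells, expressing bait with active kinase, dead kinase or empty vector at similar levels. Immunoprecipitate the bait and take the ratio of phosphoprotein stain to total protein. Separately, measure the fraction pulled down by recombinant 14-3-3. Shortlist kinases whose active form increases both over both controls by more than replicate scatter, however their mutants behaved in yeast.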